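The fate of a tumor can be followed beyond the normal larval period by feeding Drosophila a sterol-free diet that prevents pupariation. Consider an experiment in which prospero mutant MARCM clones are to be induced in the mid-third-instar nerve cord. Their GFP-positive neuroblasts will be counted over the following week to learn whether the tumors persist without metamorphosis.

Such counts are lower bounds. After a week the clones look quiescent, and many of their neuroblasts retain Miranda but lack GFP, so arrest can resemble regression.

Stain for both proteins three and seven days after induction, and seek Miranda-positive clusters outside the green areas as well as within them. Normal neuroblasts also express Miranda, so use uninduced siblings of equal age and diet to recognize them. Where induced clusters gain unlabelled cells, try counting contiguous extra Miranda-positive cells in sparsely induced cords. Conclude that a tumor has regressed only when these cells also diminish.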